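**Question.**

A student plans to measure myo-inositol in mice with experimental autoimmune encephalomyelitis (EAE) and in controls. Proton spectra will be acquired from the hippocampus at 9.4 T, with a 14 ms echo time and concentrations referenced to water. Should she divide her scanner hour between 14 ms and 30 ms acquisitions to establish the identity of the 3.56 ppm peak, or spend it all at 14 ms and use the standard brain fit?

**Model answer.** A disease-related change in creatine might seem the obvious danger, but she is referencing to water.

The plan does resemble those in which one peak conceals two compounds and the expected one receives all the credit. Serious misassignment needs an abundant second compound. Mouse lumbar cord has one: glycine appears to dominate at 3.56 ppm, so an EAE increase there is probably glycine and does not establish gliosis.

Her voxel is in the hippocampus, where glycine is only about a quarter as abundant relative to creatine, and myo-inositol remains the accepted assignment. She should take the second option. Longer echoes would spend scanner time suppressing the signal she wants, so she should collect all her averages at 14 ms, run the standard fit and report myo-inositol.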